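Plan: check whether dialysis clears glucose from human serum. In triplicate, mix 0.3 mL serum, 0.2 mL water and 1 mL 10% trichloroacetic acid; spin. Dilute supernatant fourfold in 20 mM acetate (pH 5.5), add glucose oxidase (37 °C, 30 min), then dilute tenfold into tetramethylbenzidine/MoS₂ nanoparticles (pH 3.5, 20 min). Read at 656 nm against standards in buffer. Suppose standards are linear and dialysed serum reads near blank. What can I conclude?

The colour depends on two reactions in sequence. Glucose oxidase first makes hydrogen peroxide from glucose, working best near pH 5.5, and MoS₂ then uses that peroxide to oxidise tetramethylbenzidine. A blank reading means either that glucose was absent or that one of these steps failed.

The samples carry trichloroacetic acid and the standards do not, so does enough remain to matter? The 10% stock is about 0.6 M, giving 0.4 M in the precipitation mixture and roughly 0.1 M after fourfold dilution. Serum proteins and bicarbonate take up only a small part of it. Against this, the diluent supplies about 15 mM acetate. The acid exceeds the buffer several times over, leaving the enzyme incubation at roughly pH 1 to 1.5, where glucose oxidase is inactive and denatures. The later tenfold dilution comes too late to help.

Essentially no peroxide will form, whatever the glucose content. Undialysed serum at 5 mM should deliver about 250 μM glucose to the enzyme step, yet it too would read near blank. The linear standards show only that the reagents work in buffer, and the triplicates all share the same failure.

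I can therefore conclude nothing about whether dialysis cleared the glucose. It may well have done, but this assay would give the same result either way.

For the repeat, I will remove protein with a 10 kDa centrifugal filter, or neutralise the acid supernatant and confirm pH 5.5 before adding enzyme. I will also take undialysed serum and glucose-spiked dialysed serum through the whole procedure. If the first reads as expected and the spike is recovered, a near-blank dialysed sample will mean that glucose has fallen below the detection limit.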